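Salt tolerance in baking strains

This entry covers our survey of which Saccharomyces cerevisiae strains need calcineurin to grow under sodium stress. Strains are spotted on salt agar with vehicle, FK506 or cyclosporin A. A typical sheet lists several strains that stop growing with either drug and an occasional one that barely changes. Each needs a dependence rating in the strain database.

Weak responses can arise when both drugs, despite separate binding partners, incompletely inhibit one strain at doses sufficient for its relatives.

1. Enter the effect as a probable minimum, because deletion is likely to hurt more.
2. Compare two independent CNB1 deletions per background with their parents, with and without salt. Losing this regulatory subunit disables calcineurin regardless of drug access.
3. Repeat in shaken salt broth before rating, because a mutant's advantage on agar may disappear.

Support for this is narrow and comes from another fungus, so let these comparisons decide.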